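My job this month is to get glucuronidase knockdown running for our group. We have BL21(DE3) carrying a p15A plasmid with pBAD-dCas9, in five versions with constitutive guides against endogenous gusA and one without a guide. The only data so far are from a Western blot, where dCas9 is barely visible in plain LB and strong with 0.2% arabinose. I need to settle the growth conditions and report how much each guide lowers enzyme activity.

The blot tempts me to induce, but it doesn't tell me how much dCas9 repression requires. A barely detectable amount can give something like 100-fold knockdown. Meanwhile, 0.2% arabinose depresses gusA expression regardless of the guide, most likely through catabolite repression. I would gain a strong band and lose my assay window, which no matched control could give back. My standard medium will therefore be selective LB without added sugar.

For the pilot, I'll dilute overnights 1:50, switch on gusA with 1 mM p-nitrophenyl glucuronide (pNPG), and harvest after three hours at 37°C. An extra no-guide culture without pNPG will define baseline. Once the cells are washed, measured for OD600, and permeabilized with SDS and chloroform, I'll assay 20 µL with 80 µL of buffered 1.25 mM pNPG. Units are 1000 × linear A405 change per minute / (0.02 × OD600), and I'll report induced control units over guide units.

I'm looking for roughly 100-fold induction that good guides largely erase. Arabinose gets considered only if all five are weak.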